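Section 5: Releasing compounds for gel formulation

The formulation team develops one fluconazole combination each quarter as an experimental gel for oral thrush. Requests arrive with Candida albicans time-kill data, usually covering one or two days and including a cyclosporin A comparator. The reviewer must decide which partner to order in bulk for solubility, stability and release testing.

Most reviewers would first pick the fastest killer, but its survivors may repopulate the culture by day three.

1. Obtain viable counts through 72 h before ordering, because partners that tie early can diverge later.
2. Select the greatest log₁₀ drop from 0 to 72 h, seeking at least three logs. Merely beating cyclosporin A is insufficient, because that combination can regrow.
3. Retest candidates with undetectable counts at lower doses, because empty plates cannot separate them.
4. Test the finished gel separately, since broth results do not establish activity in tissue.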